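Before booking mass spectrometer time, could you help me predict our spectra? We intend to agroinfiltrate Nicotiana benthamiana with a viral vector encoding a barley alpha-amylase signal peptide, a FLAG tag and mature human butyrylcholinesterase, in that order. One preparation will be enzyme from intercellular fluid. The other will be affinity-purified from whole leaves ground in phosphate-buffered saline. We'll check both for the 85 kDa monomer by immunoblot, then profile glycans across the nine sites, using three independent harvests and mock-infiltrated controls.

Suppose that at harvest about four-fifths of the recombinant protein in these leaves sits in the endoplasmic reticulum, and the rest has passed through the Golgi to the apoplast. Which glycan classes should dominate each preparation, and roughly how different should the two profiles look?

The profiles should differ sharply. Whole-leaf enzyme should carry roughly 80% oligomannosidic glycans, mainly Man7 to Man9, with about 20% Golgi-processed forms. Intercellular fluid enzyme should carry mostly complex glycans with β1,2-xylose and core α1,3-fucose, such as GnGnXF, plus trimmed paucimannosidic forms such as MMXF.

Grinding samples both pools, so the endoplasmic reticulum fraction dominates, whereas intercellular fluid selects protein that has met the Golgi enzymes. The FLAG tag might influence how much is secreted, but any such effect is already included in your four-fifths figure, and it won't change which processing enzymes each compartment contains. Individual sites will vary, but the contrast should be obvious in all three harvests.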